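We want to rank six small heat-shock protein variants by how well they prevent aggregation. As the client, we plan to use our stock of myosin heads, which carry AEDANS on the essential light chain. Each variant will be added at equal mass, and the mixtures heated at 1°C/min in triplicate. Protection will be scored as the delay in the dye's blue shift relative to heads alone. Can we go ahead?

Your score treats a probe on one removable subunit as a gauge of what the whole client is doing. Such a probe can change colour merely because its subunit has left and now provides a different local environment. That change can resemble burial, yet need no aggregation at all.

This is probably the case with your client. The labelled light chain can peak near 486 nm when free, compared with 491 nm when bound, and the blue step most likely reports its release as the regulatory domain melts. A chaperone can keep the heads from clumping without preventing that. With an equal mass of αB-crystallin, expect aggregation to be postponed by some 20°C while the dye step stays where it was. Your assay could thus score an excellent chaperone as inactive.

Hold the screen until you have assigned the step in your own stock, because the direction of the shift is thinly documented. Excite at 365 nm and compare free labelled light chain with labelled heads before heating. Then ramp both, following I450/I535. If the free chain is already bluer and stays steady while the heads shift towards it, treat the dye as a probable reporter of release. Rank your variants by how far they delay the rise in light scattering.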